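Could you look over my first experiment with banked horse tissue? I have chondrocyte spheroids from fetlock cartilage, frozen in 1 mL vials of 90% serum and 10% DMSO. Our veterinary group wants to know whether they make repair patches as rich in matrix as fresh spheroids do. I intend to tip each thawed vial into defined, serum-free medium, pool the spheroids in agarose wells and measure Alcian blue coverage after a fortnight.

Change the transfer out of the vial. Losing DMSO and protein together can kill each spheroid's outer cells, probably because the osmotic pull of the protein vanishes so suddenly. Your patch would then be joined along dead surfaces, with lasting pale seams and less glycosaminoglycan, even if most cells survived.

Thaw at 37 °C and wash each vial's contents in 10 mL of warm, DMSO-free medium containing 90% serum. This clears cryoprotectant while holding protein steady. Follow with five minutes in warm 50% serum and five in warm 10% serum, then wash and resuspend in your defined medium. Keep the wells at 2% oxygen, as 20% can also leave joints pale.

Support for this is slim and the cause unproven, so test it on horse cells. Run your original transfer, the graded washes and fresh spheroids together, using one animal and the same culture age and oxygen. Look for dead rims by confocal live/dead staining, including ethanol-killed spheroids as a control. At fourteen days, examine the junctions as well as total blue coverage.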